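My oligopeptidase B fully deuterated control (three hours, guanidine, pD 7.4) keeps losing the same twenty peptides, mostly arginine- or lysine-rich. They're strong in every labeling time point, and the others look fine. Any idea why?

My best bet is self-cleavage. Oligopeptidase B prefers short substrates, but cuts after arginine and lysine, matching your losses. Even in 6 M guanidine, molecules that are still active could nick unfolded neighbors.

Pretreat with AEBSF (try 1 mM for 30 minutes), confirm inhibition by activity assay, then add the enzyme directly to deuterated guanidine at 6 M final. Prepare an uninhibited control alongside, since covalent inhibition can hide the catalytic peptide. If the twenty return only with inhibitor, that indicates self-cleavage, so take their values from that tube.

Otherwise, suspect the extra guanidine, since basic peptides often elute early, where salt spoils trapping and ionization. Add the same amount to an undeuterated sample at quench. If those twenty disappear, dilute further before injection and match guanidine across samples.

Check the raw spectra too, because heavily deuterated or shifted peaks may just need wider search windows and manual assignment.

As a fallback, collect the peptic peptides, dry them and deuterate them without guanidine, accepting that this control misrepresents back exchange during digestion.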